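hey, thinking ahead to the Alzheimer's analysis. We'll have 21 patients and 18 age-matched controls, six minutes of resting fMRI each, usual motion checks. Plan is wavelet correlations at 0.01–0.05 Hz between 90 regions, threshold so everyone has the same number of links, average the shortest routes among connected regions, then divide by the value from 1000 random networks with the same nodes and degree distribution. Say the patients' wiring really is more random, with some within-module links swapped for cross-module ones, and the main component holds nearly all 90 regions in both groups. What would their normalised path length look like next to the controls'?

Think about what each swap does to the routes. In a modular network, travel between modules funnels through a few bridges, so paths are longer than in a comparable random graph. Removing a within-module link usually costs little, because neighbours offer short detours, while adding a cross-module link shortens routes for many pairs at once. With the link count fixed, the raw mean path length falls. The random reference should change little, and matching each person's degree distribution accounts for differences in it.

The main thing that could distort this is averaging only over connected pairs. If a network fragments, its hardest-to-reach regions drop out and the mean can look artificially short. That would need appreciable fragmentation that differs between groups, though. With nearly all 90 regions in the main component in both, it should be a minor effect.

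Noise is the other consideration, since six minutes in that band gives only roughly 30 independent samples per region, and spurious links act as shortcuts too. Both groups have the same scan length and motion checks, so I'd expect this mostly to pull both towards the random value and narrow the gap. Reversing the order would require substantially noisier networks in the controls, and nothing here suggests that.

So the patients' normalised path length should be lower than the controls' and closer to 1, with controls sitting somewhat further above 1. The difference may be modest, with overlapping individuals, because path length is already fairly near the random value in small-world networks. It should be clearest at sparser thresholds that still keep the network connected, and shrink as you add links. The shorter paths would reflect the loss of modular organisation you've assumed, and needn't mean better communication between regions.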